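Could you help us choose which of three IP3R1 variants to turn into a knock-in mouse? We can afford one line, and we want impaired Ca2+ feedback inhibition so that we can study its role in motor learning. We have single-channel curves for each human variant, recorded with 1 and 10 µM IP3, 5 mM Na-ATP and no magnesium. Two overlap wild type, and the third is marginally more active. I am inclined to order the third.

Hold the order, because these curves cannot yet eliminate any candidate. Free ATP tunes the receptor's Ca2+ sensitivity with an EC50 near 150 µM, and your solution contains roughly thirty times that. Such saturation can conceal defective inhibition entirely, at either of your IP3 concentrations.

First, record all three variants beside wild type using 100 µM Na-ATP and 1 µM IP3, still without magnesium. Add a suitable chelator, then recalculate and measure free Ca2+, since ATP was providing some of your buffering.

Next, span 0.05 to 300 µM Ca2+, spending most patches above 10 µM where wild-type activity declines. Fit the rise and decline separately. Shortlist variants that activate normally, remain more active during the decline and stay shut without IP3. Confirm at 10 µM IP3, and retain 5 mM ATP as your second condition.

This masking is known for only one site, so check your favorite in intact cells with matched expression. Greater agonist sensitivity, spontaneous puffs or slower puff decay would strengthen the case for making that mouse.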